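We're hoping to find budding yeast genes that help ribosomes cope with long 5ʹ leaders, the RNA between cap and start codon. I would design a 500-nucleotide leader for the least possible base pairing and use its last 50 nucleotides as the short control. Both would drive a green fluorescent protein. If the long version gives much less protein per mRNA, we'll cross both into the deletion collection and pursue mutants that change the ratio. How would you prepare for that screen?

Rebuild the reporter pair and validate it before making any crosses. Your two leaders would differ in their cap-adjacent sequence and motif content as well as length, so the screen could return genes that respond to those features.

The stakes are large. Across this length range, predicted unstructured leaders lower budding yeast reporter translation by around eightfold or just twofold, depending on their construction. Excluding known repressive cytosine-rich motifs while fixing the cap end yields the milder drop.

Make your short leader the first 50 nucleotides of the long one, and preserve the bases immediately around the start codon. Remove those motifs and upstream start codons throughout, junctions included, and check folding in both complete mRNAs.

Next, independently design a second motif-free 500-nucleotide leader with only those ends in common. Compare protein per mRNA in your parent strain, where the size of the decline still needs measuring. A mismatch calls for redesign and another comparison. After a match, vary any shared bias, such as high adenine content, without changing length. Start the crosses once output holds steady across the long leaders.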